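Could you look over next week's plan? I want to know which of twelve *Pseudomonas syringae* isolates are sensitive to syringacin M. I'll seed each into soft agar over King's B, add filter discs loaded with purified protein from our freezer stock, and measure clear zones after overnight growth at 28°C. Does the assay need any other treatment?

Your ordinary overlay will do. Drying and regrowth matter when live DC3000 must supply syringacin M against pv. lachrymans-8 in disc co-culture, where undried cultures miss the suppression. Your discs carry purified protein, which inhibits sensitive strains without that treatment.

Include 1 mM CaCl₂ in the soft agar, since calcium enhances the purified protein's activity. Keep lawn density and protein dose consistent, put a buffer-only disc on each plate, and use lachrymans-8 as a positive control. Incubate as planned, and score isolates as sensitive when the protein gives a zone and buffer does not.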